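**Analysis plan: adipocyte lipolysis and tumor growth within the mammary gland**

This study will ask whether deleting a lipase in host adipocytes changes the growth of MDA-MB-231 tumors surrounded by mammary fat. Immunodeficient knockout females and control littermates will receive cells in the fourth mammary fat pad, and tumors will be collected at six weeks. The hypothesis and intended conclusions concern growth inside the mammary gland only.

**Design rationale.** Host effects on breast xenografts can be detectable in the flank and not the fat pad, or the reverse. A general claim about a host gene therefore calls for both sites. The present question is confined to the mammary environment, for which the flank cannot substitute. We will use the fat pad alone.

**Step 1: Set the sample size.** The mouse will be the experimental unit, with one tumor each. Numbers will be calculated from the smallest biologically important weight ratio and the expected variation in log weight.

**Step 2: Standardize implantation.** Age-matched animals will receive the same cell dose, procedure and analgesia. Each session will use one cell preparation and include both genotypes in random order. Operators will be blinded to genotype.

**Step 3: Measure the outcome.** The primary outcome will be excised tumor weight, because calipers can mismeasure tumors in the fat pad. Caliper readings will serve for welfare monitoring and descriptive growth curves.

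**Step 4: Account for every animal.** A blinded assessor will confirm mammary placement at necropsy. Misplaced implants will be excluded and listed by genotype. Failure to form a tumor will be reported as a separate outcome. Early removals will be documented and their influence examined in a sensitivity analysis.

**Step 5: Estimate the effect.** We will regress log tumor weight on genotype, with implantation session as a blocking factor, and inspect the residuals. Exponentiating the genotype coefficient will give the knockout-to-control ratio of geometric mean weights, reported with its 95% confidence interval.

**Step 6: Interpret the result.** An interval excluding one will support an effect on growth in the mammary gland. An interval including one will be compared with the prespecified important ratio to determine whether an effect of that size remains plausible. We will base the study's conclusion about mammary growth on this two-group comparison.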